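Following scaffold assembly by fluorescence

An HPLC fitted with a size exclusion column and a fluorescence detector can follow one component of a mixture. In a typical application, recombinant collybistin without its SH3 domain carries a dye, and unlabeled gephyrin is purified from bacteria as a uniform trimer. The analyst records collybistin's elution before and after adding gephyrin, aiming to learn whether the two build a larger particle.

The fluorescence peak moves only when labeled molecules remain attached to a partner while traveling through the column. Weak complexes fall apart on the way, however sensitive the detector. With gephyrin trimers in ordinary buffer, expect the signal to stay at the free collybistin position. Deleting SH3 is insufficient, probably because assembly also requires gephyrin's E domains to dimerize, which trimers suppress.

The remedy begins at purification. Collect gephyrin's higher oligomers, near 1.2 MDa, separately from its trimers. Prepare two collybistin mixtures from each, one plain and one containing Folch I brain lipids taken up in 1% dodecyl maltoside. Use approximately 17 µM each of gephyrin, collybistin and lipid. Allow 30 minutes on ice, clarify, and separate on Superose 6 in reducing Tris, pH 7.5, with 150 mM NaCl. Include 0.01% detergent when micelles are present.

Either higher oligomers or lipid should bring fluorescence into the void, and together they bring the most. Inject collybistin with micelles alone, since lipid itself alters its elution, and repeat with unlabeled protein by absorbance to check the dye's effect. The apparent size, above 5 MDa, is not a true mass.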